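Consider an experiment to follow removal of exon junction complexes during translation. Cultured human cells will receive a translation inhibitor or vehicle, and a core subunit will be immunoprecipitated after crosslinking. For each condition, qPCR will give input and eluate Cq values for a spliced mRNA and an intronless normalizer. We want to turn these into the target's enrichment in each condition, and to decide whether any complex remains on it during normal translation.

Start with amplification. When product doubles every cycle, starting material is proportional to 2^(−Cq). If the input volume is a fraction f of the lysate used per immunoprecipitation (IP), percent recovery is

R = 100 × f × 2^(Cq_input − Cq_IP).

Some RNA comes down with any antibody. Call that recovery B, and write the target's recovery as E × B_target and the normalizer's as k × B_normalizer, where E and k are their enrichments. With similar backgrounds,

R_target ÷ R_normalizer ≈ E ÷ k.

The usual ratio therefore gives E only when k is one. Lacking introns does not guarantee this, since the human intronless population crosslinks to eIF4A3 and Casc3 above control levels. Once translation brings E down to k, the target looks stripped even though it may still be enriched. In a comparison between treatments, k cancels only if it stays constant.

No standard k can be borrowed. Reports from different labs conflict, and for a given transcript and protocol it may be effectively one. We must measure B, which calls for a matched IP with an irrelevant antibody.

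Collect input, specific IP and control IP from three biological replicates per condition. Assay the target, the normalizer and one or two more intronless candidates. Divide specific R by control R to estimate E and each k, report both recoveries, and compare E with the usual ratio. If the control is unquantifiable, inserting the quantification limit gives a floor for enrichment.

Should k exceed one, I would favor sparse occupancy by the subunit as the explanation. Deplete that protein and repeat the IP. Recovery that persisted after thorough depletion would move me toward antibody cross-reactivity.

Retain the normalizer if k is about one in both conditions. Otherwise, try the target's own control recovery as the denominator before concluding that removal is complete.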